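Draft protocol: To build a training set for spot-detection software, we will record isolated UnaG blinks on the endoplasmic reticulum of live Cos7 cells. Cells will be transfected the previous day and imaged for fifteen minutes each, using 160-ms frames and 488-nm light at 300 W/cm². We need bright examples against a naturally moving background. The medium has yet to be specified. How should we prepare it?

Comments: This job asks for sustained, strong excitation of both an oxidizable label and a living specimen. Under those conditions, oxygen can end emission early and, probably through reactive by-products, disable the cell.

Ordinary aerated medium would seem natural, since cells respire and UnaG turns off when its bilirubin is oxidized. Yet it would give you dim spots on an increasingly motionless background, and the software would learn from the wrong examples.

Combine an oxygen scavenger with bilirubin. Blinking lasts through a recording of this length, with about fivefold slower off-switching and more photons per spot. The cells are also protected, remaining alive more than three hours later.

1. Prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose.
2. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin.
3. Record in a generous volume, expecting about 0.6% of molecules to be lit at once.
4. If spots overlap, lower the bilirubin, because admitting air costs photons.
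5. Keep only recordings in which the reticulum is still moving at the end.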